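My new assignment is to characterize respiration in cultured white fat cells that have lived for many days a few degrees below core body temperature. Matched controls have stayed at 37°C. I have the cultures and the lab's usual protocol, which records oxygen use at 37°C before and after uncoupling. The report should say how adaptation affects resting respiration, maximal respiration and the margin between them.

A respiration trace reflects both what the cells became during culture and the temperature at which I measure them. Our protocol leaves controls at their accustomed temperature while abruptly warming the adapted cells. Their basal advantage should survive that, but their advantage under FCCP can disappear. I would see a raised floor beneath an unchanged ceiling, and could wrongly conclude that adaptation had consumed their margin without adding capacity.

So I need a cool run and a warm run, each containing both groups. I will allow about 90 minutes without CO2 at the run temperature, and titrate FCCP from a starting dose of 1 µM for each combination. After removing each well's rotenone/antimycin-resistant rate and dividing by DNA, I can compare basal, maximal and their difference within each run. Then I will test whether each culture effect depends on assay temperature.

A higher maximum confined to the cool run would point to masking by warmth. Support for this is limited to mouse adipocytes at 31°C in one laboratory, so my own comparison must show whether it applies here.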